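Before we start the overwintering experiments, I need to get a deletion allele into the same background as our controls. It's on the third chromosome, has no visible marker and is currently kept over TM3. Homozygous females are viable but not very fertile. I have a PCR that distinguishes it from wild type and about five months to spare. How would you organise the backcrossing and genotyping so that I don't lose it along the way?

I'd backcross through heterozygous females, since males don't recombine. At 25°C, six to eight generations leave time to rebalance.

1. Cross deletion/TM3 males to control virgins and keep non-TM3 virgin daughters.
2. Each generation, set up 10 to 12 single virgins with control males. Once larvae appear, PCR the mothers, with positive and negative controls.
3. Collect virgins from two or three carriers' vials. Half will carry the deletion. Keep the previous generation at 18°C as insurance.
4. Meanwhile, backcross TM3 into the control background so that rebalancing doesn't undo your work.
5. Finally, cross single males to those balancer virgins, PCR the fathers, and establish lines from single balanced offspring, confirming by PCR.

Keep two independent balanced lines and the original stock. DNA close to the deletion will persist, so check key phenotypes over a deficiency.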